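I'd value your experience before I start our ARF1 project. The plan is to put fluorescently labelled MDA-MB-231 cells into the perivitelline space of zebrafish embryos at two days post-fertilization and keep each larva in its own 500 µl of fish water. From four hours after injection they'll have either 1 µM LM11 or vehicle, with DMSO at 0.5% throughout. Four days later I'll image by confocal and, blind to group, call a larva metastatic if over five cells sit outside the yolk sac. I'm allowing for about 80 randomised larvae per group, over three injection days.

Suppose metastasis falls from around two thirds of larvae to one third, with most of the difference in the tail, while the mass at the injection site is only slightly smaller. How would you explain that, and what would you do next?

Let's follow the cells from needle to score. We put them in the perivitelline space, where a few may enter the circulation directly. Because we randomise and dose afterwards, those accidents should fall evenly between groups. The rest can stay, die or enter vessels, and circulating cells tend to lodge in the slow caudal plexus. The tail is therefore just where we'd expect reduced dissemination to show.

Could LM11 be changing the host that carries them? Fish have Arf1 too, and a stunted larva with poor circulation might deliver fewer cells. However, the main vessels and blood flow are established before we dose. To halve the metastatic fraction, we'd probably need substantial impairment, which should show as oedema, short bodies or sluggish flow. Nothing described suggests that, and DMSO is matched. We can note length, flow and survival while imaging, but I wouldn't make stunting the leading explanation.

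Next, cells have to survive and stay fluorescent to be counted. Could we simply be killing them, nudging larvae below our threshold of more than five? If counts cluster around that cutoff, a small loss could matter, so we keep the raw numbers. But broad killing or loss of label should also deplete the injected mass, which has barely changed. Selective death of cells after they leave remains possible, though that would still be reduced metastatic seeding.

So we'd read roughly 53 versus 27 positive larvae as LM11 suppressing dissemination, most likely through reduced ARF1-dependent invasion and vessel entry, with little effect on primary growth. Next we'd confirm that ARF1-GTP falls in treated cells, and graft ARF1-depleted cells, with a rescue, into untreated fish to establish the target. Early time-lapse imaging would then separate escape from later survival, before we move to a mouse orthotopic model.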